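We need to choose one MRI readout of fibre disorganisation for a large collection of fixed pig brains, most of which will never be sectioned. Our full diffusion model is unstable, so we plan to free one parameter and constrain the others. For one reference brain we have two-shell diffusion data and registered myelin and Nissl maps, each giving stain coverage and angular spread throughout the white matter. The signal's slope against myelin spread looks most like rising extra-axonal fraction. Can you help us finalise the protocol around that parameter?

Hold off on that choice until you have re-estimated the slope at constant myelin coverage. Disorganised white matter is often sparsely myelinated. Both properties reduce anisotropy, and the main thing distinguishing them is that axon content shifts the direction-averaged signal. A slight shift borrowed from coverage is enough to make extra-axonal fraction win decisively. You could end up mapping axon density across the collection and calling it disorganisation.

Start by correlating the four stain metrics, looking especially for a negative relation between myelin spread and coverage. Compute the l=0 and l=2 invariants of both shells. Then regress those on all four centred metrics simultaneously, including an intercept as the baseline. This is the change most likely to alter your protocol.

Scale each coefficient vector by its metric's range between percentiles 0.1 and 99.9, calling the result Δy. Obtain its covariance C by resampling voxels with replacement.

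Next, generate about 20,000 parameter combinations appropriate to fixed pig tissue. Nudge each parameter in turn, balancing any fraction increase with an equal decrease in another. Learn how the mean μ and covariance Σ of the signal derivative depend on baseline. Each candidate's evidence is N(Δy; aμ, a²Σ + C), integrated over amplitude a in both directions. Divide by the total to get probabilities.

Before committing, compare against the one-metric analyses, where different winners point to overlapping predictors. Also plot the joint winner's prediction against Δy and find the chi-squared distance, as a high probability can conceal a bad match.

If orientation dispersion wins, fits well, and the adjusted means stay flat in both shells, make it your readout. Be wary of fixing axonal fraction if it tracks coverage. If nothing matches, no readout is justified yet.

This approach is lightly tested, examines only single parameters or swaps, and cannot account for unmyelinated axons. Section another brain to confirm the choice.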